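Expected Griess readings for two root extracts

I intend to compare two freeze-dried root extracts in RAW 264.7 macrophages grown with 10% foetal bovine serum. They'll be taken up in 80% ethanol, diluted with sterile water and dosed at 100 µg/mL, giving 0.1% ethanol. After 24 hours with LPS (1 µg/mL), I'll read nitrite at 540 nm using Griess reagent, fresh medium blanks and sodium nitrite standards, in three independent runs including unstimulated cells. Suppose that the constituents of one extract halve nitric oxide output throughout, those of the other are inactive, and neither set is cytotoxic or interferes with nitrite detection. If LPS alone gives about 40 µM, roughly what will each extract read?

The extract wells contain 0.1% ethanol, which wells given LPS alone would lack. Ethanol can dampen macrophage responses to LPS, so it is worth asking whether this amount could make the inactive extract look inhibitory.

A concentration of 0.1% by volume is roughly 17 mM, a routine vehicle level that RAW 264.7 cells tolerate well. Substantial suppression generally takes several times more, and 1 µg/mL LPS is a strong, near-saturating stimulus. Any effect here should be small, comparable to ordinary variation between wells. This much ethanol does not appreciably affect the Griess reaction or absorb at 540 nm, and both extracts carry the same amount, so it cannot create a twofold difference between them.

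The readings therefore follow from the activity of the constituents. Nitrite accumulates in proportion to nitric oxide production, so halving output throughout the 24 hours halves the final concentration. Fresh medium blanks remove the background from medium and serum. Unstimulated cells should contribute only a little, roughly 1 to 3 µM, so whether that basal portion is also halved changes the prediction by only about 1 µM.

**The active extract should read about 20 µM nitrite, and the inactive extract about 40 µM**, essentially the same as LPS alone. Absolute values may shift between the three runs, but the extracts should remain near 50% and 100% of each run's LPS reading.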